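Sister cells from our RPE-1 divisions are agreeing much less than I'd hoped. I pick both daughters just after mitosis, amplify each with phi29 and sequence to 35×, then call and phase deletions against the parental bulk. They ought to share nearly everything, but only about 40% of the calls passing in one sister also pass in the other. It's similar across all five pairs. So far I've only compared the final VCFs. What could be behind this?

Most likely each sister is missing real calls through uneven phi29 amplification and strict filtering. At 40% sensitivity per cell, 40% overlap is just what you'd expect. Amplification artifacts are the other main contender, especially as bulk subtraction removes most truly shared variants.

Look up each private call in the other sister's BAM. If deletion reads are present, filtering lost it, so call strictly in one sister and genotype leniently in the other. If the relevant haplotype is missing or barely covered, score it as uninformative. If it's well covered and intact, suspect an artifact, particularly in homopolymers, and tighten those filters.

Misalignment can make real deletion reads look like reference, so if phasing demands perfect linkage, allow one such read on the deletion haplotype, but no deletion reads on the other. Limit the extra artifacts with a per-cell support threshold, near where the candidate rate stops falling as support rises.

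For a benchmark, measure concordance for germline het deletions without bulk subtraction. Near 40% implicates sensitivity, while much higher implicates artifacts. If either remains limiting, switch to PTA.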